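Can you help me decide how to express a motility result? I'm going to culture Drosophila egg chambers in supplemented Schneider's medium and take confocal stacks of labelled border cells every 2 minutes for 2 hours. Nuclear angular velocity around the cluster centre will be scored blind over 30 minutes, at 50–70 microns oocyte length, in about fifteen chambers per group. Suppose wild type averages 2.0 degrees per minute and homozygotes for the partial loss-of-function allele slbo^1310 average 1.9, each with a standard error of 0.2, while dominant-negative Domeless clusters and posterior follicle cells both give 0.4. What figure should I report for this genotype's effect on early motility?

The first consideration is the assay's floor. Posterior follicle cells and dominant-negative Domeless clusters both give 0.4 degrees per minute, which plausibly represents tracking noise and background movement. Wild type therefore lies 1.6 above the floor and the mutant 1.5, or about 94% of wild type, compared with 95% before subtraction. The controls show that a major loss of motility would be visible.

Residual Slbo protein could sustain movement in this hypomorph. That would matter for a claim that the gene is dispensable, which would require null clones. It cannot distort the measured effect of this genotype, because residual activity is part of the genotype.

Precision matters more. The difference of 0.1 has a standard error of about 0.28, giving a 95% confidence interval of roughly 0.6 on either side. A modest defect remains possible, but a fall to the floor is excluded.

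The figure to report is a change of −0.1 degrees per minute (95% confidence interval roughly −0.7 to +0.5), described as no detectable effect of slbo^1310 on early rotational motility. Both means and the 0.4 baseline should accompany it. If a percentage is wanted, the mutant retains about 94% of wild-type motility above background, with a standard error of roughly 17 percentage points.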